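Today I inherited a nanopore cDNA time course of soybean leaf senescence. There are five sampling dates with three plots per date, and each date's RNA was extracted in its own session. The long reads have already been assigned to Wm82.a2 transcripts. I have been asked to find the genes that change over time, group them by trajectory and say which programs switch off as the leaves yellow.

I need to pick out the ribosomal DNA models before I cluster anything. I will align the reference transcripts to nuclear and organellar rRNAs, mark those with around 90% identity over 100 bases, and look at close calls myself.

Longer reads do not spare me this job, because the annotation still treats dozens of rDNA pieces as genes. If late harvests carry less rRNA, those pieces will decline together, pass my time-course test and form a convincing cluster. I could end up naming a senescence program after one variable.

So I will set them aside, renormalize and refit, leaving ribosomal protein genes in under their own label. For each contrast, I will record how many genes rise and fall with and without the marked models.

I cannot predict the size of the effect in this design. Plotting rRNA reads over total reads for every library should tell me whether to worry. Since date and extraction session coincide, a trend could be technical or biological, and I would need a separate measurement on unselected RNA to investigate.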